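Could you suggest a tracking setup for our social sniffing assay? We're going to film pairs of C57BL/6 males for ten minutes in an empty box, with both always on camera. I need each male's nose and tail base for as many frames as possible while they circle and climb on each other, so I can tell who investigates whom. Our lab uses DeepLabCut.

Begin with multi-animal mode and six points per male, but expect dropped keypoints during contact. Repair the identity swaps, then paint two tracked points per male onto the video, giving each his own color. Train a single-animal EfficientNet_b0 project on that video, listing each male's landmarks as separate body parts. You'll recover more correct points, sometimes alongside more misplaced ones.

Hand-label sniffing bouts that neither model trained on, and compare correct points divided by all true points, so gaps count. Change over if the painted version wins and your sniff scoring can tolerate its misplacements.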